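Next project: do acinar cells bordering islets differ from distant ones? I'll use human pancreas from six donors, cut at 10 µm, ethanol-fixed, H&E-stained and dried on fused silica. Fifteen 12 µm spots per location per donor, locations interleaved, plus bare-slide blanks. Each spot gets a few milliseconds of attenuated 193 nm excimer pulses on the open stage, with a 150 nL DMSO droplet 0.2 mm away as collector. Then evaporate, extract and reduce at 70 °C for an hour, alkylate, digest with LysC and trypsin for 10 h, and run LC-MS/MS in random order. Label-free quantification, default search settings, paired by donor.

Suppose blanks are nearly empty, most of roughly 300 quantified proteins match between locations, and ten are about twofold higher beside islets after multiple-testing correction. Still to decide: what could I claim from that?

Let's start with what we collect. A 12 µm spot through 10 µm of tissue is about 1 pL, holding roughly 0.2 ng of protein, or one cell's worth. A few milliseconds may remove only part of that, but 300 proteins over nearly empty blanks would show that enough survives. DMSO evaporates far too slowly to disappear during firing.

Could ozone alter the peptides? Assuming 100 mJ/cm², we deliver roughly 10¹¹ photons per pulse to the spot. Oxygen in the gap absorbs perhaps one in ten thousand, making around 10⁷ ozone molecules against roughly 10¹⁰ methionines. Even allowing for several pulses and ozone from upstream, that is far from the 50% loss needed for a twofold difference. Interleaving also exposes both locations alike.

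Could we be catching some islet? Our spot is one cell wide, and bare-slide blanks cannot test this. A few percent of endocrine material could easily double a hormone signal. However, doubling a protein through 5% admixture requires it to be about twentyfold richer in the contaminant, so this cannot explain a rise in acinar products. We can check the ten identities, post-ablation images, and whether the hits track insulin, glucagon or collagen across spots.

We can claim that, across six donors, acinar tissue bordering islets has a broadly similar abundant proteome, with ten proteins about twofold enriched. Hits that are not endocrine or stromal can reasonably be attributed to acinar cells, with immunostaining as confirmation. We cannot claim that islet hormones cause the difference, or that scarcer proteins match.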